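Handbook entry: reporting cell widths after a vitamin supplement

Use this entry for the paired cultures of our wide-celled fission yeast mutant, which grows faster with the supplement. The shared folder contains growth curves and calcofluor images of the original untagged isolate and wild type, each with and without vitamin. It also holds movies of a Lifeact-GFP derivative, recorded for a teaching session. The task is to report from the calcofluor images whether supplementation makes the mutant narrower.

1. Subtract treated from untreated mean width for each culture pair. Lifeact can hide a response by partly correcting the shape of cells that express it, but these widths come from the untagged isolate, so the direct comparison is valid.

2. Report the mean difference and its confidence interval across pairs, because cultures are the independent replicates.

3. Compare that interval with the gap between untreated mutant and wild type, which shows how much correction was possible.

4. Accept a narrow interval around zero as no measurable narrowing under these conditions. The strain in the movies contributed no measurements.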